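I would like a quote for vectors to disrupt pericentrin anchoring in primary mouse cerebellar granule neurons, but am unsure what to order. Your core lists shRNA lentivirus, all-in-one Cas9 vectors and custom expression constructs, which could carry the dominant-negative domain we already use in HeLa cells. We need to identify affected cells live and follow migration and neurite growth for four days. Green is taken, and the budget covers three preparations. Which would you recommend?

I'd recommend custom expression constructs carrying your dominant-negative domain with a red tag, supplied as endotoxin-free plasmids for electroporation, provided your neurons tolerate it for four days. Granule neurons migrate and extend neurites largely in the first few days in culture. The fragment should act within about a day, whereas shRNA and Cas9 must wait for existing pericentrin to turn over and could miss that window.

I would request a quote for these three, all in the same CAG promoter backbone:

- The first is your domain fused to mScarlet or mCherry, with the tag at the same end as in your HeLa construct, so you can see both the cell and the fragment's localisation.
- The second is the red protein alone, as your baseline.
- The third is a tagged mutant that cannot bind the centrosome, to control for overexpression. If none is validated, use this preparation for a red-marked pericentrin shRNA plasmid as an independent late check, provided you can borrow a non-targeting control.

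If the fusion is mostly confined to the centrosome in HeLa cells, ask for a design that also expresses a cytoplasmic far-red or red fill through a 2A linker, so neurites are traceable.

Start with about 5 µg of DNA per 4 to 5 million freshly dissociated P5 to P7 cells. For migration, reaggregate them overnight and plate on polylysine and laminin. Pilot this with your HeLa plasmid before ordering, staining at 24 and 96 hours to confirm that pericentrin leaves the centrosome and the cells stay healthy. Count survivors against a tag-only control, since a displacing fragment can work well on day one yet kill neurons later, which mimics failed growth. Use an antibody that doesn't recognise the fragment. If your domain is PACT, check AKAP450 too, as it can also be displaced.

If survival falls, keep the fragment for early readouts and order red-marked all-in-one Cas9 plasmids instead, with two guides and a non-targeting control. Electroporated before plating, Cas9 can deplete a large scaffold in about two days, though pericentrin may be slower. Stain at 48 and 96 hours, because a red cell isn't necessarily a knockout.

Lentiviral shRNA is the better choice if you need bulk biochemistry or older cultures, in which case order two hairpins and a non-targeting control.

For the quote, please send your plasmid map and microscope channels, and confirm that you have access to an electroporator.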